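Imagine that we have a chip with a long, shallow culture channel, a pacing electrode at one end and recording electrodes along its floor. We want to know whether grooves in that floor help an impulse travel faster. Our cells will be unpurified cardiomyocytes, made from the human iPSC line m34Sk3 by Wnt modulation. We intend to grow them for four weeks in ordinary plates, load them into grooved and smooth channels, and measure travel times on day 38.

Each travel time comes from a wave passing from cell to cell until it reaches an electrode. We divide distance by delay and call that velocity. So our number depends on the whole stretch of tissue between the electrodes, and that tissue has to assemble from the suspension we load.

Now, what will four-week-old cells assemble into? Mostly separate clusters. When these mixed cultures are replated on day 21 or later, they conduct slowly, and you get disordered waves or dropped beats. Waiting ten days or more does not cure it. Yet the same cultures keep conducting uniformly if they grow old in their original wells, and if you move them by day 18, they form branched pathways and conduct uniformly too. With our proposed timetable, we could easily blame the channel floor for a delay that we created ourselves.

Here is how to run it. Watch for coordinated beating, then pick a day from 12 to 18. Let's say day 14, for grooved and smooth chips alike. Keep some sister wells undissociated as controls of the same age. Give the others five minutes in TrypLE at 37°C, and seed them into Matrigel-coated channels in RPMI/B27 containing 10 µM Y-27632. They need at least ten days before recording, and ours will get twenty-four. Before trusting the electrode delays, map the sheets optically while pacing at 60 and then 100 beats per minute. You want a continuous wavefront and a beat for each pulse.

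Would the deadline be the same with another line or enzyme? Not necessarily. There you would replate sister wells around days 15 and 25 at equal viable density, map them with undissociated controls around day 40, and allow late loading only if it gave equally fast, uniform conduction.

For our chips, we load on day 14 and record on day 38.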